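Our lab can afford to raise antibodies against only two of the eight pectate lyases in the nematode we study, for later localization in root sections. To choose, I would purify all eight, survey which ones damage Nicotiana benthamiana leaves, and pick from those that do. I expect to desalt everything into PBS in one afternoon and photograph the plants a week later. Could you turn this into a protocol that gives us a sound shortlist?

Put each protein into a phosphate-free buffer near its own pH optimum before it touches a leaf. Your shortlist depends on this more than on anything else. In PBS, an enzyme capable of macerating the tissue in five hours can produce just a faint yellow mark in a week. That is known for only part of this enzyme family, but you cannot tell beforehand whether any of your eight is affected.

Start by mapping activity against pH for all eight. Optima within one species can run from roughly 4 to 9, so one protein cannot stand in for the rest. Prepare acetate at pH 3.8, 4.5 and 5.8, Tris at 6.8 and 7.4, and glycine at 8.8, 9.0 and 10.0, all at 50 mM with 0.2% polygalacturonic acid and 0.1 mM CaCl2. Pipette 10 µL of enzyme, at 0.1 to 1 mg/mL, into 190 µL of each. Hold at 45 °C for 30 minutes and quench with 300 µL of 0.03 M phosphoric acid. The highest absorbance at 235 nm, after subtracting the matching no-enzyme blank, marks the optimum.

Then dialyze each protein into its chosen buffer, without the substrate, and adjust it to 0.3 to 0.5 mg/mL. Infiltrate leaves on several plants, always pairing the enzyme with a patch of its buffer alone so that you can recognize buffer injury.

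Photograph at five hours, two days and seven days. A single late picture cannot distinguish rapid maceration from slow necrosis.

Tabulate the enzyme, buffer, symptom and control appearance together. Small differences in severity between buffers may not reflect the enzymes, so sort the proteins into those that clearly exceed their controls and those that do not. Avoid using transient expression to break ties, since a rapid macerator can look mild there.

Order antibodies against two proteins from the clearly damaging group, and exclude none on the strength of a PBS result.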